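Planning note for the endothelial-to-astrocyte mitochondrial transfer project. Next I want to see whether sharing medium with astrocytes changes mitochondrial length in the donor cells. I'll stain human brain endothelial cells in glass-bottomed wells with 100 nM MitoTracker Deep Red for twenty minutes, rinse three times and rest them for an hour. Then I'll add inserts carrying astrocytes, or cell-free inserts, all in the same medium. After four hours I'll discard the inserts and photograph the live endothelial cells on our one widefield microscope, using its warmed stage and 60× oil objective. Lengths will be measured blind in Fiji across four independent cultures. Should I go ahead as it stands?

I need the two sets of wells to differ only in whether they shared medium with astrocytes. Both get the same stain, rinses, medium and insert handling, so dye stress and the disturbance of lifting an insert are matched. Astrocytes will consume nutrients and release metabolites, but that is part of the effect I'm asking about.

MitoTracker can leak and label neighbouring cells, which would be serious if I were scoring transfer. Here I'm measuring the cells I stained and discarding the astrocytes, so dye reaching them cannot be mistaken for a result.

Could astrocytes change the labelling and thereby the apparent length? Uptake depends on membrane potential, but I load before the conditions diverge, and the dye's thiol-reactive group helps retain it afterwards. Astrocytes might soak up some released dye or shift endothelial potential, yet after three rinses and an hour's rest, I'd expect at most a modest brightness difference over four hours. That should leave tubules traceable, and my readout is length.

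Cooling and strong illumination can both fragment mitochondria. The stage is warmed, far-red snapshots need little light, and both groups go on the same microscope. Imaging live also avoids fixation artefacts. Widefield blur may merge mitochondria near the nucleus, but endothelial cells are thin enough that a 60× oil objective through glass resolves much of the network, and the inserts are gone before I image. Blind measurement covers my tracing choices, and the four independent cultures give me my replicates.

I don't see a risk here likely to create or conceal a substantial length difference, so I'll go ahead as planned.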